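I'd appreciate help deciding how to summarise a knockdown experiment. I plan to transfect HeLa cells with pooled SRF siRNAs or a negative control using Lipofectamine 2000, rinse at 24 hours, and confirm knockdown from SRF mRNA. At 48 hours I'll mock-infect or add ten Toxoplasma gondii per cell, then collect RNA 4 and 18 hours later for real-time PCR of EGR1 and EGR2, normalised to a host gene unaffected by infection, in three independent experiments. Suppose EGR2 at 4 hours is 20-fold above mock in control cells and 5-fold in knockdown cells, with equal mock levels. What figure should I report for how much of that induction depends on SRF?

Let's put mock at 1 in both groups, which we can do because their baselines are equal. Infection adds 19 units in control cells and 4 in knockdown cells, so we lose 15 of 19.

Now, do the groups differ in anything besides SRF? We might worry that knockdown slows parasite growth. But Toxoplasma takes roughly six to eight hours to divide, so at four hours there has been almost no replication to impair. That concern belongs to the 18-hour samples. Entry could differ, since SRF regulates host actin, but under a proportional response we would need nearly fivefold fewer invasions to explain this result. That is unlikely for a parasite that drives its own entry, and counting intracellular parasites would check it.

Both groups receive lipid and siRNA, and each has its own mock, so general transfection effects should largely cancel. Sequence-specific off-target effects would not, but EGR2 is an established SRF target, making the intended effect much likelier.

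We also have residual SRF protein, which the mRNA measurement does not quantify. It could support some or all of the remaining response, so we cannot call that remainder SRF-independent.

We should report that SRF knockdown reduced EGR2 induction above mock by about 79% at four hours, from (20 − 5)/(20 − 1), alongside the 20-fold and 5-fold values. Thus roughly four-fifths depends on SRF, and possibly more. The alternative figure of 75% describes the fall in total expression in infected cells.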